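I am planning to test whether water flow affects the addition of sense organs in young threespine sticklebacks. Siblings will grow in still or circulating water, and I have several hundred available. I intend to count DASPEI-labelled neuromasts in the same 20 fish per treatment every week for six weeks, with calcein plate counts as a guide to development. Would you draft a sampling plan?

Give each fish DASPEI only once, sampling new fish across the size range in both treatments. Use 0.025% in embryo medium for 15 minutes. Track plates in a separate group with weekly calcein, which can be repeated. Successive DASPEI baths make neuromast labelling undependable in young sticklebacks, although this is not formally established and labs report mixed outcomes. Check it by restaining a few fish for six weeks and comparing each week's counts and brightness against stage-matched first-timers treated identically otherwise. With fish to spare, start sampling now and run that check concurrently.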